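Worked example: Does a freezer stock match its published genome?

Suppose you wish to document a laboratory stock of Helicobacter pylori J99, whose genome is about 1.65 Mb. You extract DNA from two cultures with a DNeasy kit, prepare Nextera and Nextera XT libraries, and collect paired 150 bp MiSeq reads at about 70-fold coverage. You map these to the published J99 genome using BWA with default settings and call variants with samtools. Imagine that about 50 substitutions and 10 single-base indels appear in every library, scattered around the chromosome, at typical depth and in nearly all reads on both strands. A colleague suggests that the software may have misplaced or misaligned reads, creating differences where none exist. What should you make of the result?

I start with how hard this mapping job is. Sixty differences in 1.65 Mb is about one per 27 kb, so only roughly one 150 bp read in 200 carries any, and it almost always carries just one. BWA tolerates several mismatches per read, so it is working well within its limits.

Could repeats mislead it? H. pylori has duplicated genes and similar outer membrane protein paralogues, and mapping errors would recur in every library. But misplaced reads usually give clustered calls, odd depth or mixed alleles. To produce a nearly unanimous false call, almost all of the roughly 70 correct reads would have to be replaced by wrong ones, at dozens of scattered sites, with depth staying normal. I find that implausible.

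The indels deserve a glance because gaps in homopolymers can be positioned ambiguously. However, that changes the coordinate of a length difference without inventing one, and sequencing slippage rarely affects nearly all reads.

I would conclude that the stock really differs from the published sequence at about 60 sites, while being about 99.996% identical across the mapped genome. Misalignment might explain a stray call at most. These data cannot tell me which differences arose during passage and which are errors in the original sequence, so I would record them as the stock's differences from the reference.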